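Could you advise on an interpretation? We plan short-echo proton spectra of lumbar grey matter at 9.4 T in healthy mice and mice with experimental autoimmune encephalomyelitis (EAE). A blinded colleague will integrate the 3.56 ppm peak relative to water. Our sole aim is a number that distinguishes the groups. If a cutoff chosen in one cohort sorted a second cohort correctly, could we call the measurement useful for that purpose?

You are relying on a single peak, and a peak can pool several substances, much as two similarly sized plasmids can share a gel band and be counted as one. That causes errors when the total is assigned to one contributor. In lumbar cord, glycine appears to dominate this signal, so reading an EAE increase as myo-inositol, and hence gliosis, is unsafe.

Your claim, however, assigns it to nothing. The overlap is very likely present, but a total that sorts new animals correctly does so whatever its composition.

So yes, that result would support your conclusion under these conditions. Integrate as planned, fix the cutoff before scanning the second cohort, and report the sensitivity and specificity of the 3.56 ppm area.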